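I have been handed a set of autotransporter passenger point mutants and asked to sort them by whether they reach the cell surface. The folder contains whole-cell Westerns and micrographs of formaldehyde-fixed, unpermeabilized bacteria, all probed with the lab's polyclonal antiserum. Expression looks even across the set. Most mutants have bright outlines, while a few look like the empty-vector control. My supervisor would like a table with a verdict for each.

I can accept the bright ones. For the others, all I can write yet is "not detected by this antibody". Their bands show that the serum binds them unfolded. A single substitution might reshape an exported, working passenger enough to hide every epitope the serum uses on cells. The evidence for that is narrow, so I need to test each one.

First I'll ask whether a protease can reach them. I'll start with proteinase K at 20 µg/mL on 10^9 intact, unfixed cells/mL at 37°C, choosing a time that strips wild type and leaves a protease-sensitive periplasmic protein alone. Then I'll stop the reaction and blot treated and untreated samples with our serum. A vanishing band means exported, however dark the micrograph.

For a second opinion, I'll add triple FLAG far from the substitutions, check expression, and co-stain beside tagged wild-type, untagged and export-defective cells. Tag signal without serum signal means hidden epitopes.

I'll write "defective" only if an expressed passenger survives shaving, gets digested after permeabilization, shows no surface tag and isn't released. Disagreements get "unresolved".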